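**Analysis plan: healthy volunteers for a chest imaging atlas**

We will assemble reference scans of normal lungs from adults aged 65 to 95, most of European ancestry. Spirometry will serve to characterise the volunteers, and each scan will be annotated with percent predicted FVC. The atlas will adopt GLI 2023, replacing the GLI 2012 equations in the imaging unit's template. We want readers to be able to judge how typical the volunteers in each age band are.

**Reference comparison.** Before changing the template, we will evaluate both references at every volunteer's age, sex and height. We will plot predicted litres and annual change, defined as 100 × [prediction at age + 1 year − current prediction] / current prediction.

**Rationale.** Simply replacing the equation would alter how the age bands compare. Across these ages, GLI 2023 predicts relative FVC decline about a quarter to a third slower. At average height it exceeds all four GLI 2012 groups from about 78 in women and 91 in men, with earlier crossings in taller people. Volunteers beyond those ages will receive lower percentages, European ancestry notwithstanding.

**Implementation.** Correct code should place the crossing with the European curve near 78 for a 163 cm woman. Any existing annotation will be multiplied by old prediction / new prediction.

**Reporting.** A second analysis will use GLI 2012 Other, the mean of the four group predictions, which retains the earlier age trajectory without being established as more accurate. Every scan and age-band summary will carry both the GLI 2023 value, following the ATS/ERS recommendation, and the Other value.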